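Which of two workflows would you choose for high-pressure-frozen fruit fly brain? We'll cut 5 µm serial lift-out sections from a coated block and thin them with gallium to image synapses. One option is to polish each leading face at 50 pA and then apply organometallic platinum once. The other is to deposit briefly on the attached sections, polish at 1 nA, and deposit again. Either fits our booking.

Besides current, these differ in whether the beam reaches the face through a shielded surface. Without a shield, the contours of the entry surface are probably etched into the face, and persist as flaws in its coating.

In your first option, the beam enters freshly sliced, bare brain. With plant roots, that arrangement can leave curtains even at low current, and similar streaks could hide your synaptic clefts. For brain this is only a suspicion, since the root evidence is qualitative and findings from other labs are mixed.

I would start with the second option, capping before you polish. Deposit on the tops for about 20 seconds with the grid facing the injector. Polish through that cap at 30 kV and 1 nA, then coat the faces for about 60 seconds at a milling angle near 10°.

To check, prepare a trial grid each way and compare them by cryo-TEM. If capping gives a more continuous platinum band, with fewer streaks starting from gaps, use it for the whole series.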